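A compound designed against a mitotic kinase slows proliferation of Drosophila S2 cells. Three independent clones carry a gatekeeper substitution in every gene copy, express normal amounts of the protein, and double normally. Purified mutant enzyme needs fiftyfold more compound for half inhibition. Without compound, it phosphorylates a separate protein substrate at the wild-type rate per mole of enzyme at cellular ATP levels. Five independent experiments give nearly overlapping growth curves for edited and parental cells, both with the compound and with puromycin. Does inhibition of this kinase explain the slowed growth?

The mutant phosphorylates a separate substrate at the normal rate, and that determines how these curves can be read. To see why, consider what sets a growth EC50.

1. Write the target's output at drug concentration c as A(c) = a/(1 + c/K). Here a is its drug-free activity relative to wild type, and K is the concentration that halves that activity.

2. Suppose, as a simple model, that growth is halved when output falls to a threshold T. Solving A(c) = T gives EC50 = K(a/T − 1).

3. Divide mutant by wild type. This gives R = [K(mutant)/K(wild type)] × (a − T)/(1 − T).

4. Consider the second factor. If a were around one half, it would shrink R. Cells might also sustain normal growth by relying on another kinase, and a compound that hit that backup could push R to one or below. Such an allele would call for a selective backup inhibitor and a second target inhibitor that spares the backup.

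5. Insert the measured activity. Here a is one and expression is normal, so the second factor is one and there is no deficit for a backup to cover. On-target action predicts a large shift, although uptake and secondary targets may keep it below fiftyfold. The ordinary comparison is sufficient.

6. For each experiment, calculate x = ln[EC50(mutant)/EC50(parental)], averaging the log ratios across clones. Then R = exp(mean x). With five experiments, the 95% interval is exp(mean x ± 2.78s/√5), where s is the standard deviation of x.

7. Confirm that the clones agree, and repeat the calculation for puromycin to exclude a general change in sensitivity.

If the compound's interval sits around one and excludes a 1.5-fold increase, accept the usual reading. Making this kinase resistant does not protect the cells, so something else the compound hits probably limits growth at these concentrations.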